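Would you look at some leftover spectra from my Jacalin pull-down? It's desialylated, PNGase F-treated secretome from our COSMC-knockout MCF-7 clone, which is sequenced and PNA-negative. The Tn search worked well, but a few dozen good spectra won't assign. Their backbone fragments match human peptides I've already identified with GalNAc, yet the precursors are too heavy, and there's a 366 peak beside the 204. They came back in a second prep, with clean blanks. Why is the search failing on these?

The search is most likely failing because these peptides carry core 1 (Gal-GalNAc), which your Tn-only list doesn't allow. COSMC is only the chaperone for the synthase, C1GALT1, so a true knockout can still make a little core 1, too little for PNA to show. The 366.14 ion is Hex-HexNAc, and Jacalin binds core 1 well, so it enriches even traces. This may not hold in every line, so check it in yours.

First subtract the matching Tn glycopeptide's neutral mass from each precursor's. An extra 162.053 Da means one hexose, and 365.132 means Hex-HexNAc, with further steps of 203.079 for additional HexNAcs. Then search again against human plus bovine sequences, allowing HexNAc and Hex1HexNAc1 on serine and threonine, including mixtures on one peptide. I'd consider the sources in this order:

1. The cells probably make a little extended O-glycan, especially if the peptides are uniquely human. An extra 162 suggests trace core 1, from residual activity or, less likely, a few contaminating cells. Check for those by PNA flow cytometry after neuraminidase, and reclone if there's a positive subpopulation. An extra 365 could also be galactosylated core 3, which doesn't need COSMC. EThcD can help distinguish one longer chain from sugars on separate sites.

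2. If the cells ever saw serum, these may be bovine glycopeptides. Conserved peptides can be identical in both species, so your cells supply the Tn form while serum supplies core 1, exposed by desialylation. Check whether the affected sequences are shared and whether bovine-specific peptides from those proteins appear. If so, wash more thoroughly before serum-free collection and flag shared peptides.

3. The peptide may carry a second type of glycan alongside Tn. A much larger difference, such as 1216.42 Da, on a peptide with an N-glycosylation sequon indicates incomplete release, so repeat PNGase F.

The most useful control for your next prep is unconditioned, serum-containing medium taken through the whole workflow, since clean buffer or injection blanks don't test for serum glycopeptides. If the mass differences fit nothing, check the monoisotopic peak assignments and run an open search in MSFragger. I wouldn't doubt the knockout on these spectra alone. If you need core 1 to be absent, knock out C1GALT1 and verify by mass spectrometry.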